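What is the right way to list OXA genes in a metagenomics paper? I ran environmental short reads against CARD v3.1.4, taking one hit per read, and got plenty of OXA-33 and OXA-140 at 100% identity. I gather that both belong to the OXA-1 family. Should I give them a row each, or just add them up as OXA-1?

You most likely have one gene, OXA-4. That release stores two incomplete copies of it under the names you found, so even perfect matches get scattered across labels. Separate rows would overcount genes, while calling the allele OXA-1 ignores which sequence they duplicate.

Check by aligning both entries against the whole family and finding the full-length allele that contains them exactly. Then assemble your reads and see whether the complete gene distinguishes OXA-4 from its relatives. Report one row with the family and merged labels, marking OXA-4 as provisional unless assembly confirms it.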